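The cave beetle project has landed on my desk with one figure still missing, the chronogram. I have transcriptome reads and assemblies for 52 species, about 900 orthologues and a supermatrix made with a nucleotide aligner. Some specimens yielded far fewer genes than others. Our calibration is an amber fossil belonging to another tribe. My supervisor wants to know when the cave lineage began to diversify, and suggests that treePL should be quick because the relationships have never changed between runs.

Unchanging relationships tell me little about dates. What treePL returns is approximately the calibration age times the ratio of crown depth to calibrated node depth, both in substitutions per site. If misaligned outgroups inflated only the denominator by half, the crown would come out a third younger on the very same topology. Every bootstrap replicate would carry that distortion, so the interval could still look excellent.

Most of my effort should therefore go into alternative matrices. I'll regenerate the existing alignment and make a codon-aware one from identical genes and specimens. From each, I'll take three subsets, requiring specimens to have 15%, 50% or 80% of the genes. Those cutoffs can bend to suit recovery and to preserve the species spanning the cave crown and the amber node.

For all six, I'll estimate branch lengths from scratch, cross-validate smoothing and date bootstrap trees, leaving the calibration untouched. Mitochondrial transcripts get their own analysis, which I'll trust less if they are fragmentary.

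Should any intervals be disjoint, I'll calculate the depth ratios, read through the outgroup alignments and look for overlong terminal branches. Swapping one processing step at a time should locate the cause, and rerunning with only the species common to both versions will separate it from taxon sampling. Then I'll try other calibration ages and clock models on the youngest, oldest and best-quality versions.

The figure will show the version with the soundest data, beside a table of every estimate and interval. The headline will be the span of defensible ages, described as a sensitivity range with no 95% claim attached.

This effect has not been measured widely, and our beetles may move little. For now, I'll tell my supervisor that any first date could change substantially.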